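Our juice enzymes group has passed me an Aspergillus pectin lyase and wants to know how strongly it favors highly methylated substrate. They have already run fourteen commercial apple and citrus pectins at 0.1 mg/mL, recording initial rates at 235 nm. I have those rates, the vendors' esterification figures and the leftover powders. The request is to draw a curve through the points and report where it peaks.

What else changes between these powders? Chain length probably does, and it can outweigh methylation as a predictor. A peak might only mark the most degraded products.

I'll get number-average molecular weight (Mn) from size-exclusion runs with pullulan calibration, and assay degree of methylation (DM), galacturonic acid and acetylation myself. Adding polygalacturonic acid brings me to fifteen substrates, enough to try rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zAcetylation, where z means subtracting the mean and dividing by the SD. I'll trust it only if DM and Mn aren't tightly correlated and no single omission overturns it. Not every lyase responds to size, so b3 could be negligible.

Even that answers the question only at 0.1 mg/mL. Methylation often acts mainly on Km, so the favorite could draw level or fall behind when substrate is plentiful. I'll pick equally long, high-Mn pectins around 0, 55 and 80% DM and fit Michaelis–Menten curves over 0.01–2 mg/mL, reporting just Vmax/Km wherever they don't saturate. The group gets a preference once these curves back up the adjusted fit.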